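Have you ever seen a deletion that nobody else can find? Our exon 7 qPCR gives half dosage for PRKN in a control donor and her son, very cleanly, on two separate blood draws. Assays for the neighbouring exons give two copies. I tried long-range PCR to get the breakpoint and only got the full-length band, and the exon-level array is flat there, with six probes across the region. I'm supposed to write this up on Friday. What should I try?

My bet is an inherited variant under a qPCR primer or probe, causing one allele to drop out. That gives clean half dosage in mother and son, with a normal array and long-range PCR. A second blood draw can't rule it out, because the same allele fails every time.

- Sanger sequence both donors today using primers outside the qPCR amplicon. Your long-range product will do as template. A heterozygous base under an oligo both supplies the likely explanation and shows that two alleles are present there.
- Order a non-overlapping exon 7 assay now, checking its binding sites in gnomAD. Two copies would settle it.
- If the sequence is clean and dosage stays half, use MLPA or digital PCR with different binding sites.

Don't report a deletion on Friday. Without confirmation, write "one copy detected by a single qPCR assay, allele dropout suspected", and classify any variant you find separately, since exon 7 harbours pathogenic ones.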